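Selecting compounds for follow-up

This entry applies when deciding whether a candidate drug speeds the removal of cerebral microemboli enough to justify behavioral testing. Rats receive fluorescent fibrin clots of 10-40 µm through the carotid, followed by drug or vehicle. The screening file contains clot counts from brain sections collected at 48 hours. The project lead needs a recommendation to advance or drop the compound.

Most people would compare the 48-hour counts and drop a compound that matches vehicle. However, untreated rats can lose all detectable clots from vessels and parenchyma within a day, despite the longer persistence familiar from mice. Two empty groups cannot reveal a difference in speed.

1. Defer the decision if vehicle counts are near zero, because the assay had no room to show benefit.
2. Pilot vehicle animals immediately after injection and at 1, 3, 6 and 24 hours. These times are provisional, since the evidence is sparse and preparations may differ. The first group verifies arrival and labeling.
3. Mix in a known number of contrasting polystyrene beads. They remain for days, so their absence identifies failed injections to exclude. Keep the dose low, because beads also block vessels.
4. Count both particles in the same sections to correct for delivery. Fraction remaining equals clots per bead divided by clots per bead at time zero. Fragmentation can inflate it.
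5. Retest the compound while vehicle rats still retain ample clots, and base the recommendation on that comparison.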